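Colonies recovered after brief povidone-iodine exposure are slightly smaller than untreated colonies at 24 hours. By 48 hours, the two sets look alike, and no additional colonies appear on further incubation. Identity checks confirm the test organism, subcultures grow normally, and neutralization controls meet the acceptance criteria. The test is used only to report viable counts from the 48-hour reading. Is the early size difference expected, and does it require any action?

Yes, it is expected, and it needs no corrective action. Cells that survive brief povidone-iodine exposure are often sublethally injured and take longer to start dividing, so their colonies are a little behind at 24 hours and then catch up.

That would matter only if the delay caused you to miss colonies. Since none appear after 48 hours, your reading is late enough, and the identity, subculture and neutralization results cover the other reasonable concerns.

Keep reading treated and control plates at 48 hours and report the counts as usual, including every colony regardless of size.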